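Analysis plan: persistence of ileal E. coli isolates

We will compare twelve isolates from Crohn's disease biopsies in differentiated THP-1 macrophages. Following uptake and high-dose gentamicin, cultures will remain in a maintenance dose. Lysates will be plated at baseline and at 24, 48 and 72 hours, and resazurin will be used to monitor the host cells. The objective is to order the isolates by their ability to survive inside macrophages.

Lysate counts alone cannot separate macrophage killing from live exit into gentamicin, and normal resazurin readings can conceal ejection by individual dying cells. We will therefore quantify release at all three later harvests.

Wells will be washed twice and given drug-free medium for their final two hours. We will plate the last wash as a carryover control, the complete supernatant for S, and the matching lysate for L. The baseline count will be L0.

Beforehand, macrophage-free supernatant from each isolate will be incubated under assay conditions and plated every 20 minutes. Optical density will not be used, as it can miss early divisions. If counts rise within two hours, collection will be shortened to end before the rise.

Isolates will be ordered by L/L0, accompanied by S/(S+L) and (S+L)/L0. Low retention will be described as consistent with clearance only where release is also low. Where release is high, survival will be reported as unresolved. Because total recovery omits earlier departures, a stable order will not be taken as excluding bias. How much of a survival deficit release explains remains uncertain.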